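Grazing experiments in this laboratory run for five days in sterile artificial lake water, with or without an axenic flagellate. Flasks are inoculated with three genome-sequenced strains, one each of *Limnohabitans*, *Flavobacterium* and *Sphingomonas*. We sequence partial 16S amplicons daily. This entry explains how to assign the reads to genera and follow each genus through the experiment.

Nearest matches can mislead when a sample may contain close genera, such as *Limnohabitans* and *Polaromonas*, whose few differences can be obscured by reference alignment errors. Such samples call for realigning references with reads and testing trees at different lengths. These flasks contain three identified strains from distant groups, so ordinary matching is sufficient.

1. Trim primers, denoise and remove chimeras, so that artefacts are not counted as organisms.
2. Match each variant to the 16S genes from the three genomes. Include every operon, since copies can differ.
3. Accept the genus of an exact or nearly exact match. The strains differ far too much for a small alignment error to exchange them, and no tree is needed.
4. Compare unmatched variants with the blanks, because they may indicate contamination.
5. Divide each strain's count by its 16S copy number, since extra copies inflate its share, and plot relative abundance by day and treatment.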